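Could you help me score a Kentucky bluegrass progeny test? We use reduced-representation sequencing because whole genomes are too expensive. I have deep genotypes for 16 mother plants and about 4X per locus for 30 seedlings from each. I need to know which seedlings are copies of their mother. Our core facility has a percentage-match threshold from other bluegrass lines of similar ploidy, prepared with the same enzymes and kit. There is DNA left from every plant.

First find out how well each mother matches herself on this platform. Some genotypes disagree with their own deep calls enough to make clones look outcrossed, even when ploidy, depth and chemistry match those of ordinary lines.

1. Prepare one to three new libraries per mother and run them at 4X alongside seedling libraries, including known clones and sexual offspring. Downsampling her existing reads would miss variation between libraries.
2. Keep confident biallelic SNPs with at least 10–12 reads, one per kilobase. Score maternal homozygous and heterozygous sites separately, requiring 50 of each.
3. Plot the replicates by mother. Pool those that agree, and model any low group separately.
4. Set fifth-percentile cutoffs by quantile regression, testing depth and control type. Where known clones are missing, lower the heterozygous cutoff by the fifth-percentile gap between ordinary replicates and known clones.

Passing both cutoffs suggests a clone, and failing both suggests outcrossing. Seedlings that miss the facility's threshold but score like their mother's replicates show no evidence of foreign pollen. Leave wholly failing families unclassified until those replicates are back.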